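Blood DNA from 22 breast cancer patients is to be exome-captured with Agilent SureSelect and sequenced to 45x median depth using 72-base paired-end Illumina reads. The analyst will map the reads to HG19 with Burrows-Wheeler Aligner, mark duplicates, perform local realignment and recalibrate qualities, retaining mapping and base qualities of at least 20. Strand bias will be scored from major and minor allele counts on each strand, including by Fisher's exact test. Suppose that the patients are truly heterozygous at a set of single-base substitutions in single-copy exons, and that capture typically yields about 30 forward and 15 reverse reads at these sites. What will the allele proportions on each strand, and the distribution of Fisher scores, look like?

Fisher's exact test asks whether allele identity is associated with strand, given the total reads on each strand. The twofold excess of forward reads might look like bias, but it would matter only if it affected the alleles differently, and here both share it. Each strand should therefore carry about 50% of each allele: roughly 15:15 forward and 7:8 reverse, with more sampling scatter on the reverse strand. Any slight capture or mapping preference for the reference allele affects both strands similarly. Most P values will be nonsignificant, broadly spread and weighted towards 1 because the counts are small and discrete, with about 5% or fewer below 0.05. Phred-scaled scores will cluster near zero with a thin tail.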